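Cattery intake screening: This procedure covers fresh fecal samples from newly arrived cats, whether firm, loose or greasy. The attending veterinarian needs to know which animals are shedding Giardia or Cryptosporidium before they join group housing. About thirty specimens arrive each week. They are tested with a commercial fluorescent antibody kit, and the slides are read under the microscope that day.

The readout here is antibody staining of cysts and oocysts, with no polymerase involved. Cat feces causes trouble when inhibitors survive magnetic-bead DNA extraction and delay PCR, and a chloroform:methanol prewash can help in that workflow. Nothing is amplified in this test, so follow the ordinary staining procedure.

1. Mix each specimen thoroughly, because parasites may be unevenly distributed.
2. Dilute or concentrate it as the kit directs, since the reagents were validated with that preparation.
3. Spread a thin film and let it dry, because thick debris hides organisms.
4. Include positive and negative control wells, which reveal failed staining and carryover.
5. Apply the antibody for the specified time away from light, which fades the label.
6. Rinse gently and mount, so that background falls without dislodging the specimen.
7. Scan the whole well and judge size and shape as well as brightness, because debris can fluoresce.
8. Report the findings when the controls pass. Request further stools from symptomatic cats that test negative, since shedding varies from day to day.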